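See yeast lagging in medium buffered to pH 7, and you might decide that it simply dislikes neutrality. But citrate-phosphate buffer at around 35 mM causes a long lag there, while a more lightly buffered medium supports normal growth. Nobody knows why.

Now take a gut bacterium growing with organic acids near pH 6. Concentrated phosphate, harmless alone, can make an acid far more inhibitory, possibly by raising ionic strength. A buffer-only tube gives no warning. These cases need not share a mechanism, but in both, something added generously to support the experiment helps decide its outcome.

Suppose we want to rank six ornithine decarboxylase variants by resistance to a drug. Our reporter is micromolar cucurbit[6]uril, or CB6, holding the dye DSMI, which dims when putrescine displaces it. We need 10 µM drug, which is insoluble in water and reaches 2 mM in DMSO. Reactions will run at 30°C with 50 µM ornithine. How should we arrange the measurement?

Ask what is plentiful here merely for convenience. Molecules that bind badly can still win by sheer numbers. Where the microbiologists had buffer, we have solvent: delivering the drug brings 0.5% DMSO, which is 70 mM. Mix everything in one well, and resistant and sensitive variants will both give dim, nearly flat traces. We would wrongly call them alike.

For our system the mechanism is established. DMSO competes with DSMI for CB6, and the signal halves at about 0.056%. At 0.5%, some nine-tenths is gone, in the matched controls too.

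The microbiologists can use less buffer, but our drug needs its solvent, so we separate reaction from detection. Incubate without reporter, dilute timed aliquots 100-fold into CB6/DSMI to reach 0.005% DMSO, and read promptly. You will have at most 0.5 µM putrescine, so first use standards containing the same substrate and solvent to check that you can see it.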